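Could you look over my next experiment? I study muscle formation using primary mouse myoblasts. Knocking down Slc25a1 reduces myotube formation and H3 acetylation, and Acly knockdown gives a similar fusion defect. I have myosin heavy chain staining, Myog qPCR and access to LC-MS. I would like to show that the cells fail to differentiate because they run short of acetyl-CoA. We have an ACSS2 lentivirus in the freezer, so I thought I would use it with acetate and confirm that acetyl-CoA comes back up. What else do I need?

Make citrate restoration your main experiment. A higher acetyl-CoA reading would not show that you had replaced what ACLY supplies. In airway basal cells short of citrate export, ACSS2 raises the total, yet with acetate it pushes ciliated differentiation lower still, while imported citrate restores part of it. Acetate does restore histone acetylation in some other ACLY-deficient cells, so your myoblasts need their own test.

1. Put citrate back. Check for the plasma membrane transporter SLC13A5, and express it if it is scarce. Compare empty vector and transporter, each with and without citrate, and confirm by LC-MS that intracellular citrate rises. Even partial recovery of fusion would be informative.

2. Establish that transport matters. Express knockdown-resistant wild-type SLC25A1 beside a transport-dead version, such as human R282H, at similar protein levels. Recovery with only the wild type implicates transport.

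3. Measure acetate in your complete medium, including serum. At around 2 mM, the route may already be saturated, making an unsupplemented well a misleading baseline.

4. Use your virus to ask whether the source matters. In both control and knockdown myoblasts, run no addition, acetate alone, ACSS2 alone and both. Analyze for change in either direction. A decline in control cells would warn that the bypass itself does damage.

5. Read out chromatin and fate. Measure accessibility and H3K27 acetylation at Myog early in differentiation, then fusion index and muscle transcripts once controls have formed myotubes. Track cell number and viability to catch a general loss of health.

If citrate helps and acetate fails, keep your acetyl-CoA hypothesis. Together with the Acly phenotype, that pattern supports dependence on the citrate route. It would not prove that there are separate pools, since whole-cell LC-MS cannot resolve them and ACSS2 overexpression may have costs of its own.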